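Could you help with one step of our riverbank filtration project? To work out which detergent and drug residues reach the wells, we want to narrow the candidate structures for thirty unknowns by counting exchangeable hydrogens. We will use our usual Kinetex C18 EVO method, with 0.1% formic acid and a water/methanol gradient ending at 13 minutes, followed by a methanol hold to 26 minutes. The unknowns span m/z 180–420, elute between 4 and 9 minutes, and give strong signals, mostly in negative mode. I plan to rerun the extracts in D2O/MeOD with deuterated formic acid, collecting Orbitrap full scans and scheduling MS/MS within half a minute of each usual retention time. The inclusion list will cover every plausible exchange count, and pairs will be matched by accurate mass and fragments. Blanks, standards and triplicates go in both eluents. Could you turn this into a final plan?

Your retention windows are probably safe. Heavy water changes viscosity, acid dissociation and partitioning, so peaks will move somewhat, but large shifts are more likely during the long methanol hold than at 4 to 9 minutes, where the gradient drives elution. Your standards will show the drift, and the full scans will retain any peak that misses its window. The higher backpressure should also be manageable on a method with ordinary headroom.

Ordinary water in the extracts or source can dilute the label, but the eluent greatly outweighs the injection, and strong signals should let you read a partly exchanged envelope. Some activated carbon-bound hydrogens may exchange too, although probably only in a minority of candidates. Neither possibility warrants changing the method.

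The formic acid deserves more attention, because it forms adducts as well as setting the acidity. In negative mode, nonionic detergent residues and other weakly acidic compounds can appear as formate adducts. If your acid is DCOOD, that formate carries a carbon-bound deuterium, adding 1.006 Da that has nothing to do with the analyte. A deprotonated molecule with n exchangeable hydrogens shifts by n minus one, whereas its DCOO adduct shifts by n plus one. Mistaking one for the other would overcount by two, and the match could still look convincing in every replicate. I cannot tell whether any of your thirty are adducts, but detergents make it plausible.

Run the plan with your existing gradient, windows and controls, but use HCOOD as the acid so that formate adds no label. Before converting shifts to counts, assign each ion's form from the ordinary run, looking for formate at m/z 44.998 where the scan range allows, loss of 46.005, or coeluting partner ions. The count then equals the shift plus one for deprotonated ions, the shift itself for formate adducts, and the shift minus one for protonated ions. Keep both counts for any ion that remains ambiguous.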